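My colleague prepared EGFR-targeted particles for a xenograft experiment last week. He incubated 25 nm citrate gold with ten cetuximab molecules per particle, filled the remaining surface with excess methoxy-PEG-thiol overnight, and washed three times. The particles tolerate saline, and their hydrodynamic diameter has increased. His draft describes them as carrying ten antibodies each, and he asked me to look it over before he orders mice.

I told him that PEG alone would explain both observations. Antibody held only by adsorption can drop below detection after a night in excess thiol followed by washing. Giving it a head start on an uncrowded surface is no safeguard, because thiol probably displaces it. A sulfur-terminated tether should preserve about half the input.

I recommended rebuilding the batch. He should react cetuximab with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per IgG, in HEPES-buffered saline at pH 8.6 overnight. The product goes onto bare gold for two hours before the overnight backfill, all at 4 °C.

After washing, he should count particles by absorbance, release the protein with DTT and SDS at 95 °C for 15 minutes, and pellet the gold. A fluorescently stained gel of the supernatant, with unmodified and PEGylated standards, gives the protein mass. Loading equals (mass / molar mass) / moles of particles.

This loss is not seen in every laboratory, so his original preparation belongs on that gel too.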